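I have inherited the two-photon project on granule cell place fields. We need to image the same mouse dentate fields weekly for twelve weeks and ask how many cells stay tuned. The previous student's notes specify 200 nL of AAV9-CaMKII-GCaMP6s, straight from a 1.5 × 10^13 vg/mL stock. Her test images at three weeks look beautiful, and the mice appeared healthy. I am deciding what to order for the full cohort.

Three good weeks tell me little. This much GCaMP6s in granule cells can produce generalized seizures that peak around weeks six to eight and then largely fade, so even a final check could look normal. I would be measuring tuning stability in a possibly epileptic circuit.

I am ordering GCaMP6f. I will detect fewer small transients, but seizures are far less likely. Merely moving to synapsin would not guarantee that. Before the cohort, I will run implanted mice at several dilutions for twelve weeks and pick the lowest that images adequately.

The supporting evidence is slim, so those mice and GFP controls get 24–48 hours of EEG, EMG and video each week. My script will take 19–23 Hz power in 5-second windows every 2 seconds and flag excursions beyond 2–3 standard deviations for me to inspect. I will also watch the movies for massive, sustained brightening. Affected mice will be reported and analyzed apart, and any apparent learning effect will be checked against untrained mice injected equally long ago.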